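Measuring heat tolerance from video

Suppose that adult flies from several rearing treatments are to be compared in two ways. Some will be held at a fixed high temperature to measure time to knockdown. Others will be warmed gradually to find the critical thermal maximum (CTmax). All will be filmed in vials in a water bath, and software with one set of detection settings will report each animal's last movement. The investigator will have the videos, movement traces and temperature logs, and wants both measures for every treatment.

Values taken straight from the software can understate tolerance in one assay and overstate it in the other. For houseflies in submerged vials, automated knockdown under constant heat comes up to about half an hour before the manual score. With the same noise threshold, automated CTmax exceeds the manual value. A correction borrowed from constant heat would therefore enlarge the ramp error. Missed twitches might explain the early readings, and bubbles or flicker the high ones, but the causes are not established.

Treat each species and assay separately.

1. Sum activity in 15-second bins, subtract the maximum signal from motionless animals, and set negative values to zero. This is a workable noise filter, but both biases occur with it.
2. Score some of the same videos by eye, covering every treatment. This is the essential step. Calculate automated minus manual values, and test for a method effect and a method-by-treatment interaction. Group relationships usually survive automation, but there are exceptions.
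3. For ramps, plot movement against temperature, and watch the video wherever an endpoint lies well beyond the collapse in activity. Temperature error equals ramp rate times timing error, so ten minutes late at 0.2 °C per minute adds 2 °C.
4. Also record the last crossing of the vial's midline on ramps, and report how many animals never cross. On modest evidence, this detects acclimation effects that last movement misses in houseflies and black soldier flies. Check it by eye too, giving observer and software the same definition of a crossing.

These patterns are known for adult males in one water-bath setup, so other arrangements need checking. Until a similar ramp has been checked, regard a high last-movement CTmax as the likelier error. Where the methods agree, use the automated endpoint. Where the offset is consistent, report it and compare groups only within that assay. Where it varies by treatment, score manually, or revise the pipeline and recheck.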